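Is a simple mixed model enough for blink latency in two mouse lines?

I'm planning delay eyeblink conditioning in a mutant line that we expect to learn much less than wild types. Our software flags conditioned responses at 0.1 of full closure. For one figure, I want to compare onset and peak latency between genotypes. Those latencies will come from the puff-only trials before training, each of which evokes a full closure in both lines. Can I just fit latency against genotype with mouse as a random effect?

Yes, that model suits this figure.

There is a case in which unequal learning calls for more care, and it is when you compare the timing of conditioned responses picked out by the 0.1 threshold. A cutoff that low is thought, from informal observation only, to let in small random movements. These might form more of a poor learner's detections and make it look badly timed. There you would compare fits with and without amplitude and estimate false detections before choosing between them.

Your latencies, however, come from puff-only trials. Each trial supplies a full reflex blink, and it enters the analysis because you delivered a puff. The conditioned-response threshold never selects the data, so how well a mouse later learns cannot change which movements get counted.

You can go ahead in the normal way.

1. Align each trace to the puff. Use the same pressure, nozzle distance and tubing for both lines, and allow for the delay between the valve opening and the air reaching the eye.

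2. Apply the same quality rules to every animal, such as dropping trials in which the eye was already partly shut or the signal was lost. Set these rules before looking at genotype.

3. Measure onset and peak latency with one definition of each throughout. If the lid stays closed for a while, define the peak as the first time it reaches its maximum. Look over some traces to confirm that the markers land correctly.

4. Fit `latency ~ genotype + (1 | mouse)` separately for onset and peak, and inspect the residuals. The random effect accounts for repeated blinks from the same animal.

5. Show each mouse's mean, and give the genotype difference with its confidence interval.

Use the model as you proposed it, and report the result as a comparison of reflex blink timing.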